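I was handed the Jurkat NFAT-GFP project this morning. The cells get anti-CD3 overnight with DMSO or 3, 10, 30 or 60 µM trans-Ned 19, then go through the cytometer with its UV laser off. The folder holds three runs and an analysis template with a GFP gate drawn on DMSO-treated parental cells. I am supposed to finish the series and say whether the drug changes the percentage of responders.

Cells loaded with trans-Ned 19 can read brighter in the GFP channel even without UV light. That template could therefore count nonresponders as responders, increasingly with dose and consistently across runs. Only one laboratory's evidence supports this, so I need to see what our instrument does. I'll repeat the series with GFP-negative parental Jurkats at every concentration, stimulated, washed and acquired identically. Each parental sample's 99.5th percentile will be the cutoff for reporter cells at that concentration alone. The old template stays only if the parental cells don't shift.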